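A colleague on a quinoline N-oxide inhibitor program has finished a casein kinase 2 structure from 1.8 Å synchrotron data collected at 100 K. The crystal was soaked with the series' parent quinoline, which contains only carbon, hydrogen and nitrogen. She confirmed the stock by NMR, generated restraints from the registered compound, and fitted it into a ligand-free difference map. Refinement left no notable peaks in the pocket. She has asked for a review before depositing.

Building restraints from the supplied compound is standard practice, and its weakness is that it assumes the connectivity survives in the irradiated crystal. That matters for quinoline N-oxides, where limited evidence indicates that oxygen can move from nitrogen to a ring carbon during collection. For those ligands, one locates the oxygen in omit density before choosing which isomer to deposit.

Her ligand, however, is the parent quinoline. It has no oxygen to migrate, and the chemistry of other compounds in the program has no bearing on this crystal. Her approach is appropriate, and there is no reason to refine a quinolone alternative or split the frames in search of one.

The ordinary checks are enough. She should confirm that the ring outline and substituents support the chosen orientation, that ligand B-factors are reasonable beside those of the surrounding residues, and that geometry and contacts are sensible. With those satisfied, she should deposit the quinoline as modeled, using the restraints she already has.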